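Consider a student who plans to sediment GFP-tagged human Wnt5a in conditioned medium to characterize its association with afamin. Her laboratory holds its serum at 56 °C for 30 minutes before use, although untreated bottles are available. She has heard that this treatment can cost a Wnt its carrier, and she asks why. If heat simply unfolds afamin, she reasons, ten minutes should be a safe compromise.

The explanation is only partly known. For GFP-tagged mouse Wnt3a from L cells, the afamin complex declines because heated serum supplies too little functional afamin, and most of the Wnt is left in large assemblies that still signal. Direct heat damage to afamin is a possibility, but it has not been demonstrated. The student therefore has no basis for calculating a safe heating time.

Wnt5a is also lipidated, which is reason to take the precaution, although its own response is unestablished. Should the laboratory wish to keep heating, she can divide one serum lot, heat half, and condition both media in parallel. She would then sediment them without detergent or concentration, alongside medium from nonexpressing cells, and divide the afamin-complex area of each c(s) distribution by its total area. An unchanged fraction supports the existing routine. A lower one calls for untreated serum, or for a titration of purified human afamin in the culture.

Since her project concerns the complex itself and untreated serum is at hand, she should drop the ten-minute compromise and use that.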